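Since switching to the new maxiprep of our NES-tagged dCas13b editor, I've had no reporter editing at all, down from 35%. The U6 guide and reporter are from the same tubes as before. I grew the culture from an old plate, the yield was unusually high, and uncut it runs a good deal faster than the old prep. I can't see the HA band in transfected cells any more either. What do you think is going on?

Your new maxiprep is most likely a deletion derivative that has lost much of the editor. A smaller plasmid can take over a culture from an old plate, which fits the faster migration, high yield and missing HA band. The other possibility is that you grew a different plasmid, such as an empty backbone. Extra supercoiling could change the migration, but wouldn't abolish expression.

1. Digest old and new preps side by side, with a single cutter for size and a pair that releases the insert. A shorter or missing insert confirms the problem.
2. Send both for whole-plasmid sequencing, which will distinguish a deletion from a mix-up.
3. Retransform about 1 to 10 ng of the old prep into NEB Stable or Stbl3, and grow at 30°C with fresh antibiotic. If the tube looks empty, rinsing it with 10 µl of water usually recovers enough.
4. Screen four to six colonies by digest, including small ones, since deletants often grow faster. Grow the maxi from a fresh starter of a verified clone, and make a glycerol stock at the same time.
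5. Sequence the finished maxi, then check HA and editing, alongside the old prep if any remains.

Discard the plate and stop using the new prep. If no intact clone comes back, go to an earlier glycerol stock or request the plasmid again.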